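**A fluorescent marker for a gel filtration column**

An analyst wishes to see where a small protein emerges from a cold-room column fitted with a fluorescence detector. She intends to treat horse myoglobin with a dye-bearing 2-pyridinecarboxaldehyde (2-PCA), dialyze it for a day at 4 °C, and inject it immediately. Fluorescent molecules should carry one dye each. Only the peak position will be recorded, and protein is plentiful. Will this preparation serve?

Although 2-PCAs are designed to modify a protein once, at its N-terminus, the outcome depends on the protein. The lysine-free cytochrome CjX183-D acquires additional labels, at positions still unidentified, and retains them through dialysis. An unfamiliar protein therefore needs its labels counted by intact mass spectrometry, both after cold dialysis and after exposure to working conditions.

The analyst's protein, however, is myoglobin, from which dialysis removes the additional labels. Reaction followed by dialysis is the correct way to label it singly for prompt use.

Only about half of myoglobin becomes labeled, and dialysis costs some label, but a peak position does not require complete conversion. Longer-term retention varies with the reagent: myoglobin keeps most of one 2-PCA for a week and sheds most of another within two days. Immediate use in the cold makes prolonged storage irrelevant here.

She should combine 50 µM myoglobin with 100 equivalents of reagent at pH 7.5, leave it for 23 hours at 37 °C, dialyze for the full 24 hours at 4 °C, and inject as planned.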